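Paired chemical switches are meant to control two events in a cell separately. One pair uses a plant hormone receptor and a version engineered for another compound. At high doses, however, the hormone also weakly activates the engineered receptor, probably because the alterations spare some of its original affinity.

A related surprise occurs in mouse fibroblasts immortalised with large T, a viral inhibitor of the damage regulator p53. Prolonged, severe DNA damage still turns on p53 target genes, probably by overcoming some of the restraint. In each case, a function regarded as eliminated has only been weakened.

Worked case.

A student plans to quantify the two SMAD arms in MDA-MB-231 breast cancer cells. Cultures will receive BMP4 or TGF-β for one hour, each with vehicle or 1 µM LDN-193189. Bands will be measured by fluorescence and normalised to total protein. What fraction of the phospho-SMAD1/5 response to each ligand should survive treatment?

It is tempting to answer zero twice, but that assumes that a disabled component contributes nothing under any stimulus. A protein that is still present may go on working in a reduced way. Here the drug-bound receptor ACVR1 corresponds to the altered receptor or the restrained p53, and an unexpected band could be mistaken for evidence that ACVR1 is unnecessary.

Which ligand reveals the remainder must be learned by experiment. The BMP4 response is abolished, whereas the TGF-β response is only reduced, possibly because inhibited ACVR1 continues to recruit SMAD1/5 for TGFBR1. No dependable fraction is known, so calculate it as (inhibited − unstimulated) / (TGF-β alone − unstimulated). To bring it to zero, combine the LDN-193189 with 0.125–0.25 µM SB-431542, choosing the lowest effective dose and verifying that phospho-SMAD2 stays near its uninhibited level.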